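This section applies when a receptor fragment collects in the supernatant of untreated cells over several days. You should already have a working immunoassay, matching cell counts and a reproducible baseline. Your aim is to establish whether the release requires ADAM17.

The customary screen with BB-94 or GM6001 can give a false negative, because prolonged basal shedding may continue under high, daily doses despite depending on ADAM17. How often this happens is unknown, so always compare the drugs with knockdown.

1. Establish two independent lentiviral ADAM17 shRNA populations, because transient silencing may fade and one hairpin may act off target. Include non-targeting, empty-vector and untransduced controls.
2. Blot ADAM17 when a 72-hour collection begins and ends, since depletion must last throughout.
3. Assay the supernatant, because cellular receptor may not change. Correct for cell number and report 1 − (knockdown ÷ non-targeting control), using at least three biological replicates and two isolates.
4. Overexpress TIMP-1, TIMP-2 and TIMP-3 separately against empty vector, since sensitivity to only TIMP-3 supports ADAM17. Monitor caspase-3, as TIMP-3 can be lethal.
5. Accept dependence when both hairpins reduce release, whatever the drugs did. Reject a major role only when strong depletion changes nothing and the confidence interval excludes a meaningful reduction, because anything weaker could conceal one.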